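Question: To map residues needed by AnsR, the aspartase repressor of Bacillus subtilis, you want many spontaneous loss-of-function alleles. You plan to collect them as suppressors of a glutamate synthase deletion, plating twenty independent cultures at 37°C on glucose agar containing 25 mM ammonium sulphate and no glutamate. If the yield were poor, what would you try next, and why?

Model answer: The selection asks a makeshift system to perform under conditions devised for a specialised one. When a test is transferred like this, weak positives can be scored as negatives. An antibody that identifies a receptor variant on donor immune cells can likewise miss it on engineered cells, probably because they carry less receptor.

Losing AnsR supplies aspartase, but the enzyme must work backwards, and probably does so too slowly on this agar. The alleles would seem scarce even though inactivating a repressor is easy.

I would therefore increase the substrate before increasing cell numbers, since this bypass is readily selected at about five times the usual ammonium. I would spread 10⁷ washed cells per plate on agar with 134 mM ammonium sulphate and 74 mM urea, pick colonies from day three to at least day eight, and sequence ansR.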